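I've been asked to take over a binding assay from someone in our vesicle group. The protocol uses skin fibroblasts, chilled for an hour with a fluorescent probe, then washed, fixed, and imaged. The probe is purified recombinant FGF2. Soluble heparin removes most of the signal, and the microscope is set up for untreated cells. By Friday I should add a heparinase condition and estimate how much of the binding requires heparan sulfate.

Signal like this arises because FGF2 binds directly to heparan sulfate chains, which offer far more sites than its signaling receptors do. Cutting the chains away should leave the cells much dimmer.

I would plan differently if I were adding extracellular vesicles. Heparan sulfate can hold those off a fibroblast even when heparin blocks their attachment, so digestion may double the signal and overrun the detector. Labs disagree on how widely that happens, and anyone using vesicles should test their own pairing. My probe, though, is a soluble protein with a well-established dependence on these chains. It is the sort of ligand people use to show that heparinase worked.

So I'll keep the existing settings after checking that untreated cells aren't saturated. I'll run mock and digested wells side by side, confirm removal by immunostaining, and subtract the background from wells without probe. Using fluorescence per nucleus, I'll report 1 − digested/mock as the heparinase-sensitive fraction across independent repeats. A large drop can be read in the ordinary way, as a loss of binding sites.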